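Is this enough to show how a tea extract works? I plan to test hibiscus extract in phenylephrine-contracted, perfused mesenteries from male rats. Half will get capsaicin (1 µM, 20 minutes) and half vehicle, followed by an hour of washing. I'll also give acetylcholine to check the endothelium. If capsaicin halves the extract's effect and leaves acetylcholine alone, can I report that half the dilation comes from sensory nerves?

That report could credit nerves with dilation that really comes from endothelial nitric oxide (NO). Capsaicin releases the sensory peptide CGRP, which leaves this bed making almost no NO in response to acetylcholine an hour later. Your control would still pass, because a prostanoid fills the gap.

Add capsaicin and vehicle beds timed to match your extract dose. Run in 10 µM indomethacin for 15 minutes and leave it on. Raise tone with 70 mM KCl, removing equimolar sodium, to eliminate relaxation by hyperpolarization. Then apply 100 nM acetylcholine for one minute and calculate 100 × pressure fall ÷ KCl-induced rise. Don't skip the indomethacin, or the prostanoid will still hide the loss.

If the groups agree, carry on. If the capsaicin group relaxes less, try the NO donor SNAP at 300 nM for two minutes. A weak response points to the muscle or preparation, while a normal one indicates an endothelial deficit. In that case, describe the extract's effect as capsaicin-sensitive, and test phenol-denervated beds against shams before assigning anything to nerves.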